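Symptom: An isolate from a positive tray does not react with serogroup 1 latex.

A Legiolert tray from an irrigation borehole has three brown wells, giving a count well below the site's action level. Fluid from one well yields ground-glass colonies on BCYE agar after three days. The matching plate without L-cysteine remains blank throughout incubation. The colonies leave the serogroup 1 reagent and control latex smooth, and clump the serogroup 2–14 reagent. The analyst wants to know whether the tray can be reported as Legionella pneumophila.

Assessment: This is an ordinary result for L. pneumophila of serogroups 2–14, and the tray can be reported.

Conventional confirmation becomes misleading when typical colonies grow slowly and sparsely without cysteine and react with neither latex reagent. Some environmental L. pneumophila behave that way, so such an isolate is held as presumptive until mip qPCR or MALDI-MS identifies it. Here the cysteine-free plate stayed blank. The isolate has the expected growth requirement, and its reaction with the 2–14 reagent explains the negative serogroup 1 result. Nothing is pointing toward a wrongful rejection.

Action:

1. Check the quality control records for both agar lots, and verify that the two plates were inoculated from the same well and incubated for the full period.
2. Check that the latex kit's positive and negative controls worked and that clumping appeared within the stated reading time. The smooth control latex argues against nonspecific agglutination.
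3. Record the typical morphology, the cysteine dependence and each latex result on the worksheet.
4. Read the most probable number from the manufacturer's table, using the numbers of positive large and small wells. Adjust for the volume tested and any dilution.
5. Report that count as L. pneumophila, state that the tested isolate belongs to serogroups 2–14, and name the confirmation tests used. The pooled reagent cannot tell you which individual serogroup is present.
6. Retain the isolate according to your normal procedure, and include it in the laboratory's routine species checks on latex positives, since latex can occasionally react with other organisms.

There is no need to repeat the subculture or open an investigation because of the serogroup 1 result. If a later sample from this borehole exceeds the action level, seek agreement between qPCR and MALDI-MS for that sample, because more will depend on its identification.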